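Electrophysiologists rinse calcium away to learn whether the channels it has inactivated can work again. With human TRPM2, a standard rinse makes the shutdown look permanent. Minute leftovers of calcium probably keep the channel trapped, since a rinse that captures calcium more tightly restores some current.

Cell biologists leave wells undosed to define resting interferon signaling. In glioblastoma cultures, however, a platelet lysate supplement can stimulate that pathway through an unidentified component, probably muting the apparent effect of drugs. In both cases, the supposed resting condition seems to carry its own stimulus.

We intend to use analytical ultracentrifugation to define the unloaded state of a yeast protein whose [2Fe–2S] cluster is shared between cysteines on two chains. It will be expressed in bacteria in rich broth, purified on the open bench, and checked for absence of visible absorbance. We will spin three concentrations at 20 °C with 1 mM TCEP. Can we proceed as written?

The plan equates absence of the intended input with absence of anything that acts like it. A background substitute would produce the effect early and make the input appear dispensable.

| Case | Supposed blank | Likely hidden input | Misreading |
|---|---|---|---|
| Channel | Standard rinse | Trace calcium | Recovery is impossible |
| Cells | Undosed wells | Lysate component | The drug is weak |
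| Protein | Colorless sample | Bridging metal | Pairing needs no cluster |

As with the channel, tight binding could defeat a mild cleanup, so don't count on brief EDTA treatment.

Cluster-free protein can purify wholly as a dimer, apparently joined by stray metal. Whether this one does is unknown, so extend the plan before calling any size its unloaded state. Spin untreated protein beside a matched sample stripped overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, exchanging both into the same metal-free, chelator-free buffer before the run. Include a mutant with the bridging cysteines changed to alanine, checked for folding by circular dichroism. Finally, reconstitute the stripped, chelator-free protein without oxygen. Report a monomer that pairs on loading if both stripped and mutant proteins are monomeric, and the cluster restores dimers only when the cysteines are present.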